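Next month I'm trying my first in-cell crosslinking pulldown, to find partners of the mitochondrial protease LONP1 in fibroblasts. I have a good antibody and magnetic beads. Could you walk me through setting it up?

I'd start with DSP, which crosses membranes to reach the matrix and is cleaved by reduction before mass spectrometry. Allow one or two nearly confluent 15 cm dishes per pulldown and four biological replicates, each with a matched IgG control. Include uncrosslinked cells to see what crosslinking adds.

Dissolve DSP fresh in dry DMSO at 50 mM, warming the vial before opening to keep moisture out. Wash the cells twice with PBS, since amines in the medium consume the reagent, then add 0.5 mM DSP in PBS for 30 minutes at room temperature. Quench with 50 mM Tris, pH 7.5, for 15 minutes.

Lyse for 30 minutes on ice in RIPA buffer with protease inhibitors and no reducing agent. LONP1 binds mitochondrial DNA, so add Benzonase and 2 mM magnesium chloride, omitting EDTA, to reduce DNA-bridged partners. Clear at 16,000 g for 10 minutes, then rotate 1 to 2 mg of protein with about 5 µg of antibody on 25 to 50 µL of protein A/G beads for three hours at 4 °C. Wash three times in RIPA and three times without detergent, changing tubes for the last wash. Reduce, alkylate and digest on the beads, and tell your facility about the DSP, as it leaves a modification on lysines.

First, though, pilot 0, 0.25, 0.5 and 1 mM DSP, blotting input, pellet, unbound material and eluate. Choose the lowest dose that shifts a good share of LONP1 upwards on a nonreducing gel while still allowing capture. If DSP masks the epitope, try a C-terminal tag or 0.5% formaldehyde for 10 minutes. Formaldehyde may link matrix complexes poorly even when it works in the cytosol, so check that LONP1 itself shifts in an unboiled sample. If background dominates, enrich mitochondria before lysis.

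Expect abundant matrix proteins among the hits, and confirm your favourites by reciprocal pulldown or against LONP1 knockdown cells. If you mainly want substrates, brief expression of the protease-dead S855A mutant should help retain them.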